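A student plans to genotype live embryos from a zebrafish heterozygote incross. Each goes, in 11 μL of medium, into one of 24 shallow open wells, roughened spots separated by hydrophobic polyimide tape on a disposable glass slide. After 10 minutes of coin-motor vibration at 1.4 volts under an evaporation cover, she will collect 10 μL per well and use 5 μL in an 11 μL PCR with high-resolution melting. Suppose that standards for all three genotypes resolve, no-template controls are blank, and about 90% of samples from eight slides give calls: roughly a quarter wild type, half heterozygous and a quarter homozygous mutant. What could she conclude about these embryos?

With open droplets sharing a slide, I would first ask whether DNA could move between them. The hydrophobic tape pins each small droplet in place, a coin motor at this voltage is unlikely to throw liquid across it, and DNA does not travel with evaporating water. Merged drops would usually be obvious. To change a melting call, foreign DNA would also have to form an appreciable share of the template, roughly a tenth or more, which means about a microlitre from a similarly concentrated neighbour. That is unlikely with fresh tips.

The blanks only test this if they sat on the slide, but her ratios provide a separate check. Mixing siblings' DNA would make homozygotes look heterozygous, so widespread transfer would push heterozygotes well above half. She sees no such excess.

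The other concern is that gentle abrasion releases little DNA, so one allele might fail to amplify and make a heterozygote look homozygous. Frequent dropout would deplete heterozygotes and usually come with many failed or ambiguous reactions. A 90% call rate with 1:2:1 proportions argues against that, and substantial dropout and contamination cancelling each other would be quite a coincidence. Nor do the proportions suggest that the uncalled tenth belongs mostly to one genotype.

She can reasonably conclude that the calls reflect the embryos' own genotypes and that the cross is segregating as expected, with no evident loss of homozygous mutants by the stage sampled. This does not establish later viability or guarantee every individual call. She can sort the called embryos for her experiments, keeping each matched to its well, and resample or set aside the remaining 10%.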